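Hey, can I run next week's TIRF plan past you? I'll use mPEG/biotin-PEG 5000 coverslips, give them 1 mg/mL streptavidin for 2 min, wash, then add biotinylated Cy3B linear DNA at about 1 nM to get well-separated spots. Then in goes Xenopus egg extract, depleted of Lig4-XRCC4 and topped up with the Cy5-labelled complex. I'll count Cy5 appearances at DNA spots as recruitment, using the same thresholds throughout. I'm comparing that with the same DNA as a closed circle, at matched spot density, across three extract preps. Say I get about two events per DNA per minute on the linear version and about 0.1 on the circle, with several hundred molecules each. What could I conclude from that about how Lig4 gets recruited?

The linear and circular substrates share their sequence and differ chiefly in having free ends. Binding along the duplex should occur on both, whereas recruitment that requires an end should favour the linear form. The proposed rates differ about twentyfold, an excess of roughly 1.9 events per DNA per minute.

Labelled ligase could stick to the coverslip close enough to a DNA spot to be counted. However, the circles have the same surface chemistry, extract, spot density and thresholds, so they experience the same chance landings. Even if every event on the circle were background, that would account for only about 5% of the linear rate. Explaining the difference would require the linear surfaces to be about twenty times stickier, consistently across the extracts, which is implausible. Subtracting a shared background would actually increase the ratio, and DNA-free positions in the same movies can show whether the circles recruit anything at all.

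The extract can also change the substrates. End joining may remove free ends during imaging, but that would lower the linear rate and understate the preference. Comparing early and late portions of the movies would reveal any such decline.

The result would support the conclusion that Lig4-XRCC4 recruitment in extract depends strongly on free DNA ends, with little detectable binding to intact duplex at this time resolution. It would not show that Lig4 recognises the ends directly, that each visit produces ligation, or that the complex sits exactly at the terminus, which a diffraction-limited spot cannot resolve. Recruitment through Ku, which needs an end to load, is the likeliest mechanism. Ku depletion and add-back would test it, with depletion expected to bring the linear rate down towards that of the circle.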